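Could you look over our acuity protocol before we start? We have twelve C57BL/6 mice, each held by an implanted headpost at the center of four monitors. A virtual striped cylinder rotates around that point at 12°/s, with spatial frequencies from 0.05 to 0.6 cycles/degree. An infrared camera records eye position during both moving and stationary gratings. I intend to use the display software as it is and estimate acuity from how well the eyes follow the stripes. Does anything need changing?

The spatial frequency a mouse sees depends on where its head sits relative to the cylinder's center. Rigs for unrestrained mice therefore often move that center with the head. A quick shift expands the stripes on one side, which can startle the animal as a looming object would, and its reaction then shifts the cylinder again. Those rigs need deliberately slow recentering.

Your mice are held by headposts, so the center never has to move and that loop cannot form. Go ahead with the display as it is.

1. Confirm that the holder places the eyes at the cylinder's center, and calibrate the eye camera.
2. Remove blinks and fast resetting movements from the traces.
3. Calculate gain as slow-phase eye velocity divided by stimulus velocity, using the stationary gratings to estimate baseline drift.
4. Plot baseline-corrected gain against spatial frequency for each mouse.
5. Fit a logistic function to the falling side, and report the frequency at half-maximum as acuity.

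Keep luminance, contrast and scoring rules the same for all twelve animals.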